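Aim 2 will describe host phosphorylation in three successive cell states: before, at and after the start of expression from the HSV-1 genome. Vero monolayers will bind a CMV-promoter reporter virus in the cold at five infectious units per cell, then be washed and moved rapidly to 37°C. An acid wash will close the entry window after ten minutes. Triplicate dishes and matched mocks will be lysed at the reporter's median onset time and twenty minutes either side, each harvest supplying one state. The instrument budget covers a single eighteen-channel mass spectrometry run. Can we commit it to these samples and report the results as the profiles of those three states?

Will the cells be infected together? Mostly, yes. Five infectious units per cell would reach about 99% of them, though the short entry window may lower that. Cold binding and the acid wash should align entry well. Could those treatments change phosphorylation themselves? They could, but matched mocks should account for much of it. Do the samples fit? Three times, two conditions and three replicates make eighteen.

But does synchronized entry give synchronized expression? I doubt it. Each capsid must still reach a nuclear pore and release its genome. That genome must then escape repression and start transcribing. Cells also receive different numbers of genomes and sit at different cell cycle stages. I expect onset to spread over an hour or more, possibly several.

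What would each dish then contain? At the median, half the eventual expressers have switched on and half have not. Few are just starting. Twenty minutes earlier, many are already on. Twenty minutes later, many are still off. Lysis averages them all. A brief phosphorylation event at onset could be diluted beyond detection. A clear trend could simply reflect time since entry, with no link to expression.

Does the reporter at least mark the right moment? Only roughly. Detectable protein lags transcription, so even the first harvest may follow the true start in many cells. More replicates would fix neither problem.

I would not commit the run on this basis. I am fairly confident it would yield three overlapping mixtures, reportable only as times after entry. First measure single-cell onset by live imaging under this exact protocol. Unless most cells switch on within your forty-minute window, rewrite the aim as a population time course and space the harvests across the measured spread.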